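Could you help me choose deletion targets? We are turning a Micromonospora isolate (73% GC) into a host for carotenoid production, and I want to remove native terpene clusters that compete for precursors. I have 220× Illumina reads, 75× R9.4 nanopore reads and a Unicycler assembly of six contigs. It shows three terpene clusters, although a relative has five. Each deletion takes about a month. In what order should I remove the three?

Confirm the inventory before ranking it. Unicycler inherits holes in its short-read graph, and at your GC content these can swallow whole clusters, sometimes over a tenth of the genome. Hybrids at 30–68% GC can be nearly complete, and experience varies between labs, so let your own data decide.

First, run Canu on the nanopore reads alone, subsampling to see whether size and contiguity level off. Polish with Pilon, because R9.4 indels can both hide clusters and create false calls.

Next, align this assembly to your existing one and run antiSMASH on each. Pair the clusters by nucleotide alignment, flagging any that are split or at contig ends so that you count them once.

Then map your raw long reads to the relative's two additional clusters. Coverage throughout means you have them. Drop a cluster from consideration only if Canu also lacks it and no reads cover it specifically, ideally with reads joining its flanks.

Finally, rank the confirmed clusters by expression in your production medium, sparing any that supply your carotenoid pathway.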